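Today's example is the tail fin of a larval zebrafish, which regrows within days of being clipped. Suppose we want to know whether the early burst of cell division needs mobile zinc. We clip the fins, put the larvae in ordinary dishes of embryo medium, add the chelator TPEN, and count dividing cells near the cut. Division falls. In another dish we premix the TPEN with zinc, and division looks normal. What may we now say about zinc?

We may say less than you would think, because a fin that needed copper could give the same two results.

TPEN's log stability constants are 15.6 for Zn(II), 16.8 for Cu(I) and 20.6 for Cu(II). Cells hold Cu(I) so tightly that it ought to be out of reach. But those dishes contain oxygen, which turns any Cu(I) that TPEN catches into Cu(II). That copper is trapped, and so more follows. Now premix with zinc. Zinc leaves TPEN slowly and competes even at equilibrium, so you have switched off copper capture as well. You get rescue whichever metal the fin needs.

We therefore have to ask about copper directly. Write down four groups, to be run on the same day: vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I). PSP-2 enters cells and binds Cu(I) selectively. Bathocuproine disulfonate stays outside cells, so it cannot stand in.

Before the main run, choose doses with a viability pilot that includes the loaded complex. In fibroblasts, 10 µM PSP-2 for five hours removes roughly half the copper, but larvae need their own titration. Spare dishes can go to further doses or to zinc-loaded TPEN, which tells you only whether the chelator must be unoccupied. If you can pool enough tissue, measure which metals fell by inductively coupled plasma mass spectrometry.

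Then read the pattern. If PSP-2 suppresses division and its loaded form does not, copper is implicated, and you cannot assign the TPEN effect to zinc, although zinc may still contribute. If only TPEN works, and you have confirmed that PSP-2 lowered copper, zinc becomes more plausible. TPEN also removes manganese and some iron, so follow up with zinc imaging or by manipulating a zinc transporter. If the loaded chelators suppress division too, suspect something other than metal removal.

The evidence for oxygen's role comes from buffer, which is one more reason to test the fish themselves.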